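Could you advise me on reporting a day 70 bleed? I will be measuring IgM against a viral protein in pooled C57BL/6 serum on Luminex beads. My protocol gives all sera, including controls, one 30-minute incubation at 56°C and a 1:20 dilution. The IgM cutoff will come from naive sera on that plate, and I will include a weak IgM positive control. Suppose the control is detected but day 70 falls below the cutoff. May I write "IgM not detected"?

Yes, you may. A late IgM negative is suspect when mouse serum goes into a bead assay unheated. Active complement then cuts the signal roughly two- to tenfold at 1:20, enough to hide weak IgM while a strong control still passes. Diluting further does not bring that IgM back.

Your protocol already deals with this. The 56°C incubation inactivates complement, 1:20 keeps the serum concentrated, and your negatives get the same treatment, so the cutoff is appropriate. Preparation effects vary from lab to lab, which makes it important to check sensitivity in your own assay. Your weak control does that here by showing that the run detects low levels of antibody.

Run the plate as planned, calculate the IgM cutoff from the heated naive sera, and confirm that the weak control exceeds it. You need no second heating or extra dilution series. With the readings you describe, report "IgM not detected at day 70 in heat-inactivated serum at 1:20."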